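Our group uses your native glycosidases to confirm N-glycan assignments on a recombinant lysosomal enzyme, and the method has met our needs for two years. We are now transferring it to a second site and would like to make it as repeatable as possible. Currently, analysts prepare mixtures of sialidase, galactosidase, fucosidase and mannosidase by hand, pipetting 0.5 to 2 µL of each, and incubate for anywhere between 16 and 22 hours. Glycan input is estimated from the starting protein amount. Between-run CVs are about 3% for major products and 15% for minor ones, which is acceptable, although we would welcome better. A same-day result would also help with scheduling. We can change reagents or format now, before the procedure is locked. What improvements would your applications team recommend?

I would move to recombinant glycosidases in a single premix, with a fixed glycan input and a shorter, fixed incubation. Your method is sound, but this is the cheapest time to change it. Recombinant enzymes generally offer better lot consistency and fewer contaminating activities, making higher doses for same-day digestion more practical. Match linkage specificities carefully, especially for galactosidase and fucosidase, and keep any native enzyme that has no suitable equivalent.

The easiest gain is eliminating the 0.5 µL transfers. Use a ready-made blend if one fits, or prepare a master mix so that every transfer is at least 5 µL. Confirm stability before storing aliquots. Sodium acetate at 50 mM and pH 5 to 5.5 is a usual starting point, subject to the data sheets. Jack bean mannosidase needs zinc, so avoid EDTA and citrate.

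Assuming your glycans are fluorescently labelled, set the input from the undigested pool's total peak area against a quantified standard. Then compare 1, 2, 4 and 6 hours at 37 °C with your overnight digest, using a thermocycler with a heated lid. Choose a time comfortably beyond the point where the minor products plateau, and hold it within 15 minutes. Mannosidase is likely to be slowest. If more enzyme doesn't bring it within the day, use 18 hours, plus or minus 30 minutes.

Because this is a lysosomal enzyme, check any mannose-6-phosphate glycans closely. Phosphate blocks complete mannosidase trimming, and trace phosphatase in a native preparation can mask that, so cleaner enzymes may leave additional peaks. A parallel phosphatase digest will help identify them. Likewise, bovine kidney fucosidase can carry trace hexosaminidase, which may expose minor GlcNAc-terminated glycans to mannosidase overnight, so these may survive a cleaner or shorter digest. If you use that enzyme, test each lot on an unfucosylated, GlcNAc-terminated standard at your working input, dose and time.

Before locking the procedure, compare old and new methods on one shared pool, in triplicate on three days at both sites, with acceptance limits agreed beforehand. Share the integration method too, since it may explain much of the 15% CV, and include a reference digest in every run. If bridging is too costly, keep the native enzymes, reserve common lots and adopt the handling changes.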